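An imaging scientist would naturally assume that whatever MRI contrast disappears when a brain sample's fats are dissolved away must have come from fat. That probably gives fat too large a share. The detergent treatment also expands the sample, thinning its other contents, and can carry off iron.

A procedure chosen to eliminate one thing need not leave the rest intact, and plant breeders have reason to care.

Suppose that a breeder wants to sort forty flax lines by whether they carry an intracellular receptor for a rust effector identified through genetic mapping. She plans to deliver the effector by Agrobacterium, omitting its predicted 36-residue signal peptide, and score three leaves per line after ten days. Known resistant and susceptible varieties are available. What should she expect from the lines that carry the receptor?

Her deletion is aimed at secretion as the detergent is aimed at fat, and it too may remove something else, here residues that keep the protein stable or recognisable. Carriers might merely turn yellow, or show nothing, and useful breeding material could be thrown away.

Cutting at such a distant predicted site can weaken or erase recognition, probably by overshooting, even when the intact protein works well. Other effectors, however, can need the peptide removed. Before screening, she should clone the whole spliced coding sequence and compare it, in one vector, with versions lacking 20, 26, 32 and 36 residues. She can then screen with a version that reproducibly causes necrosis in the resistant variety and none in the susceptible one.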